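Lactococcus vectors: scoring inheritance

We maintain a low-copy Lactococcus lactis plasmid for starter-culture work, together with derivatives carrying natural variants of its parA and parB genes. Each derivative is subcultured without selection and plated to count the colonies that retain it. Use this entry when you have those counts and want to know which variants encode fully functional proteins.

1. Treat good retention as provisional, because partition genes expressed beside their centromere can conceal large defects, even from a constitutive promoter. Variants that are already very unstable gain little from retesting.
2. Make a tester with the centromere but no partition genes. Remove any killing system, which would conceal loss.
3. Clone each whole operon into a separate, compatible low-copy vector. Supplying the proteins this way is what can expose weak alleles.
4. Run the reference operon and empty vector first. Adjust expression until the reference fully stabilizes the tester, since native levels may give a narrow window.
5. Select only for the supply vector, so the tester can be lost, and sample early. Loss per generation is 1 − (Fₙ/F₀)^(1/n), for tester-bearing fraction F over n generations.
6. Compare protein levels and copy numbers, because either could explain a difference.
7. Record variant-to-reference ratios, the empty-vector ceiling and the original rates. Only the original rates describe the vector as used.

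This approach rests on a few mini-F alleles, so check it in Lactococcus with a known weakened allele in both layouts.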